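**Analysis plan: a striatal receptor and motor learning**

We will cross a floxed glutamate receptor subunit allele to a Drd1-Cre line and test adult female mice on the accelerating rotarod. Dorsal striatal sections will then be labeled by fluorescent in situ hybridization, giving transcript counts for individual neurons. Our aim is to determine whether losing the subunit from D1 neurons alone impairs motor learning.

The customary validation compares D1 neurons with their D2 neighbors, which assumes that the neighbors are normal. That assumption fails for floxed Sulf1 with one GENSAT Drd1-Cre line in the adult male accumbens shell, where most cells of both types fall below the mRNA threshold. The evidence rests on one weak probe, and its extension to other genes, regions or females is not established. We will therefore check for it here.

1. **Tissue.** We will process three conditional, three Cre-negative and three germline-null females together, provided nulls are viable, co-labeling the deleted exons, Drd1 and Drd2. Otherwise we will first validate another target-free tissue for background.
2. **Calibration.** Control and null tissue will determine the threshold. If their signals overlap, we will improve the assay before proceeding.
3. **Scoring.** An observer blind to genotype will record positive fractions and dots per cell in each population, summarized by mouse. Dot counts can reveal a partial loss that a one-dot cutoff hides.
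4. **Primary comparison.** The deciding contrast is conditional D2 cells against Cre-negative D2 cells. We will call the knockout selective in this region only if these match and conditional D1 cells match nulls.
5. **Follow-up.** A D2 decrease could reflect deletion or reduced expression of an intact gene. We will quantify excision in sorted D2-only cells, allowing for slight D1 contamination, and test tail DNA for germline deletion.
6. **Redesign.** Widespread D2 excision without germline deletion will lead us to try deletion restricted to adult D1 neurons, an unproven remedy needing the same validation. If D2 DNA is largely intact, a new driver or timing may not help.

If both populations lose signal, we will report any rotarod deficit as a requirement for the gene, without assigning it to D1 neurons alone.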